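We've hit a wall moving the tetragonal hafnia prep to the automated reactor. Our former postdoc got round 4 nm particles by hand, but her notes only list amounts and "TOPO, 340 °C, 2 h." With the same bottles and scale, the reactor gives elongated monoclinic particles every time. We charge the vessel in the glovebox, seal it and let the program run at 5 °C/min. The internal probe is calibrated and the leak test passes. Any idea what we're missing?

My best bet is the heating history. Ramping the precursors up in TOPO gives monoclinic rods, while adding them to fully heated TOPO gives round tetragonal particles, probably because it skips nucleation between 200 and 340 °C, where growth favors one axis. Your postdoc likely added them hot without writing it down.

Bring the degassed TOPO alone to 340 °C, then add the premixed dry precursors in one portion with vigorous stirring, and hold for two hours. Vent to the hood under argon and use a shield, since flammable, corrosive vapors come off quickly. If the reactor can't dose hot, try its fastest ramp, but even that may be too slow, so you may need a solids port.

The next suspect is the seal. A Schlenk flask lets volatile byproducts escape, including propene and isopropyl chloride if you use the isopropoxide and chloride, whereas your vessel retains them. Running under a gentle argon flow fixes that. Less likely, her flask was hotter than recorded, so try adding at 350 to 360 °C if the equipment allows.

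To separate these, run three vented flasks by hand, using a 5 °C/min ramp, a fast ramp and hot addition. Round particles from the slow ramp implicate the reactor, probably the seal. Success only with one or both of the others points to heating history. If all give rods, repeat with fresh precursors, since the bottles have aged.

It's also worth asking her exactly when the precursors went in.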